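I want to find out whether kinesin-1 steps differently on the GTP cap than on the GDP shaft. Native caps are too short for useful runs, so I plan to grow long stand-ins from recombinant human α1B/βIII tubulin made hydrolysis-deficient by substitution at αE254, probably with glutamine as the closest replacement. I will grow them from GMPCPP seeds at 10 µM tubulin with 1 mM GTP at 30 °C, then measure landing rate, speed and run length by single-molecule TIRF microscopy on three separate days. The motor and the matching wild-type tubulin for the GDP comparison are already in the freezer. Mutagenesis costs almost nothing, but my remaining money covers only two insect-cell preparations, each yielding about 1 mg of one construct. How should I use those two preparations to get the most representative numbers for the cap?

Residue αE254 completes the catalytic site of the neighbouring dimer, which means it also sits within the longitudinal interface. Replacing it changes charge and packing at every junction along a protofilament. Glutamine is close in size, but even a small preference in spacing or twist, repeated throughout, could give a lattice peculiar to the mutant. Kinesin binds on the outside and should not touch the residue, yet it is sensitive to lattice geometry, so I could mistake that peculiarity for a property of the cap.

Two batches of E254Q would reproduce any such bias faithfully. I do not need the second for quantity either, since 1 mg is about 10 nmol, or roughly a millilitre at 10 µM, enough for dozens of chambers. Wild type is already in hand. The GMPCPP seeds influence protofilament number and offer their own binding surface, but both arms will share them and I will score only the extensions.

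A different substitution is therefore the better purchase. Aspartate keeps the carboxylate and probably some hydrolysis, while alanine removes the polar contacts altogether. Asparagine should block hydrolysis while keeping an amide, with a shorter reach than glutamine. Still, if pure Q and pure N disagree, I will have two potentially distorted lattices and no reason to prefer either.

But I can also copolymerize them. Every junction would remain hydrolysis-deficient, while neither side chain's preference would repeat without interruption, so the distortions might partly cancel or fail to propagate. Diluting with wild type would instead bring back GDP sites. I am only moderately sure that mixing will help, since both mutants lose the same charge, but it costs no further preparation.

I will make E254Q and E254N, and grow each alone and in mixtures of about 3:1, 1:1 and 1:3, expecting a mixture to be my main stand-in. Before looking at any motor data, I will choose the composition with the steadiest, most nearly wild-type growth and the most uniform, strong binding of an EB protein. That one gets the three-day comparison against GDP microtubules, with the pure mutants alongside to show how much the numbers depend on the substitution.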